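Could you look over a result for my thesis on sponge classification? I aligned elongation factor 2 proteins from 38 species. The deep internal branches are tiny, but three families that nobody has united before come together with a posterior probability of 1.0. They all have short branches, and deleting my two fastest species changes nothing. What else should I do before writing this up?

Test whether slowness alone predicts your group. Faster families can attract each other, leaving yours united by ancestral residues, and two deletions won't exclude that.

Set the tree aside and count each species' unique substitutions at otherwise conserved columns. Next, add 100 random sequences of matching length and average composition, one per parsimony run. Drop branches attracting at least 5%, a rough cutoff, and repeat both measures for about four rounds to uncover moderately fast species.

If your families stay slowest, write that this protein cannot distinguish their grouping from artifact, and look for shared indels or introns.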